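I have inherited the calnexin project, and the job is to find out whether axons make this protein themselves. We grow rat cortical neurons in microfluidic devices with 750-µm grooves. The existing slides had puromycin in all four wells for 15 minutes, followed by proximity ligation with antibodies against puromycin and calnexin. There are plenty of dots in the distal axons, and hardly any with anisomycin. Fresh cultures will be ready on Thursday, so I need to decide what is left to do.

Those slides leave the origin open. Puromycin given just to cell bodies can produce axonal dots across grooves this long within 15 minutes, and anisomycin everywhere silences both possible sources.

On Thursday I will pulse only the axons, keeping their fluid volume lower, and fix immediately. I will check that their cell bodies stay blank. Sister devices will get the reverse arrangement, so I can count what crosses into axons. I need axon-only signal above inhibitor-pretreated background with blank cell bodies, and I will be more confident if it also exceeds that crossover.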